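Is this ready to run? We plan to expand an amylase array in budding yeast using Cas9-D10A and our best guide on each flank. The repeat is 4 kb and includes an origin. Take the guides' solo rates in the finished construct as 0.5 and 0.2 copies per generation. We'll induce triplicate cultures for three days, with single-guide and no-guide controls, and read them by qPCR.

Picking the best of everything can carry a process past its optimum, where more activity gives less product. For arrays, that happens when both nicks are strong: their gains can be less than additive, or vanish, possibly because both ends break at once. Your two winners, however, are quite unequal. One has 40% of the other's rate, and those rates apply to the actual construct, so position is accounted for.

Yes, go ahead. A strong nick with a partner a third to half as active is the recommended starting design. Express both guides as planned. Count generations by summing log2(final density / initial density) across passages, divide the copy gain by that total, and confirm tandem structure with long reads.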